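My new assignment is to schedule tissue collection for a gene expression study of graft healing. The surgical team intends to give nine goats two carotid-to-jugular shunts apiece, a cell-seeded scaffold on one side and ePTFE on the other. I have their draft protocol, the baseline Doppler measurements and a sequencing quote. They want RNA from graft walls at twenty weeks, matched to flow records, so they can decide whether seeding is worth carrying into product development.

Before booking any sequencing, I have to ask which goats will reach week twenty. This protocol puts a venous anastomosis on both jugulars. Seeded or synthetic, a graft can cause narrowing there, and obstruction of both veins can lead to cerebral edema after only a month or so. We could lose animals and then profile just the mildest responders, which would distort the development decision.

My main request is therefore that each goat carry a single shunt, with the other jugular kept intact. I will draw material and side at random in balanced groups. Eight goats would give four per material, split evenly between left and right, which is only a pilot. A firm decision about seeding will take more, especially as grafted veins may still close.

If the team cannot give up matched tissue, I want neurological humane endpoints in writing and a few goats followed past the fourth week before the rest have surgery. Nine finishers would require 9/(1 − p) animals. Taking the loss fraction p as one third for now, that rounds up to fourteen. Extra goats would restore the sample count, but the survivor bias would remain.

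My calendar will include weekly ultrasound of grafts and both draining veins. If both veins are tightening, the brain comes first, so I call the veterinarian promptly and increase checks regardless of flow or demeanor. A dull, ataxic, blind, seizing or head-pressing goat, or one with a swollen head, is an emergency whatever its collection date.

I will reserve each venous anastomosis and outflow segment for histology, so that we do not mistake hyperplasia for thrombosis, and have the brain examined after unscheduled deaths. Beside the expression results, I will show patency for all grafts placed.

Support for these precautions is limited, and labs disagree. I will review our earliest scans and losses to see whether the hazard appears, then update p.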